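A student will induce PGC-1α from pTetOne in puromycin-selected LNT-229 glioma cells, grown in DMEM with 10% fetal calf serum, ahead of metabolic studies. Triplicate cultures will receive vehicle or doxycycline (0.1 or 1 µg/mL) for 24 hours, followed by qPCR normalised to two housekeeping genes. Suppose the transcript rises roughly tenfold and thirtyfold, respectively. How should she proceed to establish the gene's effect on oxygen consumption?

From the cell's side, doxycycline starts two processes. It activates the Tet transactivator, so PGC-1α accumulates over hours and begins driving mitochondrial biogenesis. It also reaches mitochondrial ribosomes, which resemble their bacterial ancestors, and can slow synthesis of the thirteen mitochondrially encoded oxidative phosphorylation subunits. Existing complexes keep working at first, so the cell may look healthy at 24 hours, and qPCR will reveal nothing amiss. Over the following days, however, growth and turnover dilute those complexes just when PGC-1α is calling for more.

Dose determines how much this matters. Around 1 µg/mL, roughly 2 µM, exposure for a few days can impair respiration and favour glycolysis in cultured human cells. Since a thirtyfold transcript increase may yield only a modest respiratory gain, even partial inhibition could blunt or reverse it. At 0.1 µg/mL the interference should be much smaller, while tenfold induction remains substantial. Comparison with vehicle alone cannot separate the drug from the gene, and the two doses cannot be read as a clean PGC-1α dose response.

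Washing out doxycycline just before measurement would not solve this, because missing complexes take time to rebuild. For the same reason, an hour in drug-free assay medium will not erase the mitochondrial capacity already induced.

She should therefore proceed with 0.1 µg/mL, or less if induction remains adequate, and treat empty-vector or luciferase pTetOne cells with vehicle and doxycycline in parallel. After roughly 48 to 72 hours, with medium and drug refreshed, she should confirm PGC-1α protein and target gene induction, then measure basal and maximal oxygen consumption per viable cell. Unchanged respiration and an unchanged MT-CO1 to SDHA protein ratio in the treated control line would validate the dose. The gene's effect, most likely an increase, is the change in the PGC-1α line beyond that in the control line.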